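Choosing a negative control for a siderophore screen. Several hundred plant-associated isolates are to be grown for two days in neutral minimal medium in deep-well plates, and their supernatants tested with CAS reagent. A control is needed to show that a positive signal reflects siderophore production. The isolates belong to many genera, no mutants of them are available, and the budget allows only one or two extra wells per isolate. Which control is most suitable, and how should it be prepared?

Use each isolate grown in the same medium with added iron. Iron represses siderophore synthesis in most bacteria, so a signal that disappears in the paired well is good evidence of a siderophore, with no mutants needed.

- Prepare 10 mM ferric chloride in 10 to 100 mM HCl and filter-sterilize it. Add it to sterile medium at about 20 µM just before use, give the test medium the same amount of acid, and check that both stay neutral. Avoid citrate or EDTA as carriers, since they react with CAS.
- Inoculate both wells from the same preculture with minimal carryover, using matching positions on separate plates to keep iron out of the test wells.
- After two days, record OD600, spin, and mix 100 µL of supernatant with 100 µL of CAS reagent. Read at 630 nm after a fixed time, such as one hour.
- Include a few uninoculated wells on each plate, and compare every sample with its own medium blank. Deferoxamine at 25 to 50 µM makes a good positive control.

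The main catch is that leftover iron can occupy a chelator and mask its signal, so a blue control does not strictly prove repression. That is why I'd start at 20 µM rather than 100 µM. Pilot a dozen varied isolates and a known producer, and go to 50 µM only if repression is poor. Before raising the dose, try freshly dissolved ferrous sulfate on the pilot set, since it can repress pyoverdine in Pseudomonas at a lower dose than ferric chloride, though that may not hold for your medium or other genera. Keep phosphate low, since it interferes with CAS, and buffer with MOPS or PIPES.

Score an isolate as a likely producer when it grows in both wells and gives a clearly stronger response without iron. A response in both suggests organic acids, another chelator or incomplete repression, while poor growth makes a negative inconclusive.

I'd use the second spare well to duplicate the low-iron culture. Retest ambiguous isolates after checking supernatant pH, and use the Arnow test for catechols or the Csáky test for hydroxamates on the hits that matter most.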